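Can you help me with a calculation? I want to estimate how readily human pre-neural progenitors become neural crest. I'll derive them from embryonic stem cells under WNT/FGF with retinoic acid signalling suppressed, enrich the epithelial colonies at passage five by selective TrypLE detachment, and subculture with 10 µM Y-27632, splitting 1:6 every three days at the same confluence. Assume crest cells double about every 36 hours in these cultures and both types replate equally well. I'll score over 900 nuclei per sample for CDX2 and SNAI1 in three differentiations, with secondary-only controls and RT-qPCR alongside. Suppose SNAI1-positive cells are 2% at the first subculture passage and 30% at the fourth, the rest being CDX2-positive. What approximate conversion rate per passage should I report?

Selective detachment enriches epithelial colonies without purifying them, so later crest cells can come either from conversion or from division of those carried over. Your splitting schedule lets you separate the two. Returning to the same confluence after each 1:6 split means the whole culture expands about sixfold in three days, while crest cells doubling every 36 hours expand only fourfold. With equal replating, the existing crest share therefore falls to two-thirds at each passage.

Could leftovers account for your rise? Over the three intervals between the first and fourth passages, the starting 2% would shrink to about 0.6%. To reach 30% unaided, those cells would need to double roughly every 18 to 19 hours, twice as fast as you assume. Essentially all of the increase must come from new conversion.

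For the rate, let f be the crest fraction and c the fraction of progenitor progeny converting during a passage. Then:

next f = (2/3)f + c × [1 − (2/3)f]

Setting c to 0.16 takes the culture from 2% to about 17%, 26% and finally 30%.

Report roughly 16% conversion per three-day passage, stating that this assumes a constant rate and a 36-hour crest doubling time. Simply fitting the fall in CDX2-positive cells from 98% to 70% gives about 11%, which is too low because slower-growing crest cells are continually diluted. Fit each differentiation separately and give the mean and range.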